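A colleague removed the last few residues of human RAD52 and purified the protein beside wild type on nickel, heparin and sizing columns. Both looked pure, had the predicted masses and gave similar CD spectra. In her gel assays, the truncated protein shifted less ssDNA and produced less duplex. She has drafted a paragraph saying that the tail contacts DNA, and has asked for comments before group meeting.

Most people would first repeat the titrations with fresh protein. That could reproduce the defect without explaining it, because this truncation can consistently increase the share of closed rings over open ones. Closed rings have roughly a tenth of the ssDNA affinity, anneal less well and are not stimulated by RPA. Nothing in her gels, masses or spectra would expose the change.

I recommend putting both preparations over Resource S with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant. Not every lab obtains both forms, so she should establish what hers are with electron microscopy class averages. If both occur, pausing the gradient for five column volumes at the first peak, near 0.28 M for untagged wild type, lets her collect the open rings.

The decisive experiment is then open mutant against open wild type at equal ring concentrations. If they behave alike, her paragraph should propose that the tail controls ring opening. If the mutant still lags, she should test the tail's binding directly before claiming a DNA contact.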